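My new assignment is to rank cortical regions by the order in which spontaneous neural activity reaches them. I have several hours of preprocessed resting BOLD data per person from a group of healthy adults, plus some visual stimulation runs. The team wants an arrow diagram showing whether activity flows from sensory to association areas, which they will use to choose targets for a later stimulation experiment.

A hasty ranking would draw arrows from fast-responding vessels to slow-responding ones and call them neural flow. Local hemodynamic timing varies by seconds, while arterial arrival differs by only about half a second. Even simultaneous activity could produce the expected diagram. Global signal regression won't rescue it, even with voxelwise shifts, because network signals carry similar delays.

Here is what I need to do.

1. I'll filter to 0.01–0.1 Hz and upsample to about 0.2 seconds. Each voxel's lag is the τ within ±6 seconds maximizing corr[voxel(t+τ), reference(t)], with the gray matter mean as reference.
2. I'll keep peak correlations above about 0.3, checking that cutoff against an autocorrelation-adjusted null for our scan length, since spurious peaks create false paths.
3. I'll map lags under synchronous visual stimulation against the activated region's mean, ideally using a wide-field reversing checkerboard, 6 seconds on and 24 off.
4. I'll extract networks with spatial then temporal independent component analysis and map lags against each network's own time course.
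5. I'll center these maps, correlate each with the global map over shared voxels, and test the Fisher-transformed correlations across participants. Small networks may span too little lag to help, and aligning network offsets to the global map can inflate composite agreement.
6. If the maps agree, I'll make the correction that matters most. Using global lag L as approximate hemodynamic delay, I'll replace each voxel(t) with voxel(t+L), then recompute the ordering. Only reproducible remaining leads become candidate arrows.

The direct evidence is thin and mainly visual, and other labs' results are mixed, so I can't skip those checks. The global signal may also have neural sources, so my correction could remove some real timing. I'll keep the arrows provisional, exclude large draining veins, where transport adds delay, and describe the uncorrected lags as most likely reflecting regional differences in hemodynamic response timing.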